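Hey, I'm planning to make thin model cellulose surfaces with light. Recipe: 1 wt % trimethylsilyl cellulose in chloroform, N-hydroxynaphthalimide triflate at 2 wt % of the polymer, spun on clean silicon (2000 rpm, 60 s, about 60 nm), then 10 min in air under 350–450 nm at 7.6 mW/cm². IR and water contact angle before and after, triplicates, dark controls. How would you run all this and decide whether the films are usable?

This should give you cellulose, since the light releases triflic acid, which catalyses hydrolysis of the silyl ethers. Filter through PTFE, spin under yellow light, and expose at a recorded humidity beside foil-covered controls. Use separate pieces for contact angles, and give the films a brief ethanol rinse to remove photoproducts.

The main thing that could stop it is poor spectral overlap, because this photoacid generator absorbs only at the short end of your band. However, you're delivering about 4.6 J/cm², the film is optically thin, and each acid removes many silyl groups using ambient moisture. With the usual 365 nm output, that should be ample.

So I'd run it as written. Call the films usable if all three lose their Si–CH₃ bands near 1250 and 840 cm⁻¹, gain a broad O–H band near 3400 cm⁻¹, and drop from roughly 95° to 25–40° in contact angle, while the dark controls stay unchanged. They should remain continuous, and shrinking to around half their starting thickness is normal.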